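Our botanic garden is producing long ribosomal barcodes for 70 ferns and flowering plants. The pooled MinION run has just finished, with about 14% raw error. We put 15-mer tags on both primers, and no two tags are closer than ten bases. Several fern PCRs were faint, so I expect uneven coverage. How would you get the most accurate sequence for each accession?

People usually rescue weak samples by accepting four tag edits and trusting the majority of reads to correct any strays. The flaw is that damaged or mislocated tags let in enough foreign reads to corrupt the consensus. A barcode with a handful of errors can end up with dozens.

Sort your reads at two edits, insisting on both tags and adjusting primer matching separately. Count what survives quality and size filters. Ferns with fewer than 30 reads can be tried at three edits. If that fails, put them on another run, planned to deliver at least 100 filtered reads apiece. Cluster every accession's reads to reveal mixtures, and only then draft and polish.

The exact cutoff has little testing behind it. Try several, watching the fraction of reads in tag combinations you never used, and stay below the point where it leaps. For depth, choose a few abundant accessions with independent sequences and rebuild them from repeated random draws of different sizes. The point where error flattens tells you how much your ferns need.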